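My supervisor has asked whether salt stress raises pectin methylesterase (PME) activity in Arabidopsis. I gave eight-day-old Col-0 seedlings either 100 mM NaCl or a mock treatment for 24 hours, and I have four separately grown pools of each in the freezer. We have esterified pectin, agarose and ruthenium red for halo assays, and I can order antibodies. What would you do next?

Most people would start by running mock and salt extracts on one plate. Keep that comparison, but expect little difference. Salt seems to make existing PME work faster without increasing its amount, and both extracts will experience the same ions in that plate.

The decisive step is to add 100 mM NaCl to a second gel. Grind part of each pool in buffer containing 500 mM KCl and no NaCl, then load 5 µg protein, in a fixed volume, on both gels. Give each gel a boiled control. Leave them overnight at 37°C, stain, and ask whether each pool makes a bigger halo when salt is present.

Use the remaining tissue to see what happened in the seedlings. Boil 2–3 mg of alcohol-insoluble residue twice for an hour in 250 µL water, combine the supernatants and dot 5 µg sugar onto nitrocellulose. Order 2F4 and JIM5 to detect de-esterification, since LM19 and LM20 alone could miss it.

If salt enlarges the halos and strengthens the wall signal while extractable activity stays level, report activation as the likely explanation.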